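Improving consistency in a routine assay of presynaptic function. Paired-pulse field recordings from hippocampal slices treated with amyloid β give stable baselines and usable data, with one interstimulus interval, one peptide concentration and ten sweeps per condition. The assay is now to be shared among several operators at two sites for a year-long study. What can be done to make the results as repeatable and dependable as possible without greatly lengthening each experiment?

Standardize the peptide first, since its aggregation state is likely to vary more than anything else. Buy one lot for the year, store single-use dried films at −80 °C, and fix the solvent, incubation time, temperature and delay before use. Use low-binding tubes and identical tubing, and check preparations periodically by size exclusion chromatography.

Validate the readout once against FM1-43 unloading at your concentration, since amyloid can raise or lower release depending on dose, and an unchanged ratio doesn't exclude an effect. AMPA receptor desensitization might mask an increase, but the evidence is mixed, so pilot vehicle and peptide in time-matched slices with and without 100 µM cyclothiazide, which blocks desensitization but can itself shift the ratio.

Next, write one protocol covering animal age, slicing, recovery, electrode placement and flow. Match calcium and magnesium exactly, and hold the temperature at the slice within 0.5 °C of target, because all three affect facilitation. Stimulate at 30 to 40% of the maximum slope, and agree on exclusions beforehand, such as baseline drift above 5% in ten minutes.

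Keep the single interval and concentration. Going to twenty sweeps, 20 seconds apart, adds only about three minutes per condition. Use a shared script to divide the mean second slope by the mean first, since averaging individual ratios biases the result upward, and report the first response and fiber volley too.

Run blinded vehicle and peptide slices from every animal, treating animal as the replicate and accounting for site and operator. Before launch, then quarterly, have everyone run a reference such as adenosine, which should reversibly raise the ratio. Plotting those results and baseline ratios on a shared chart will expose drift early.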